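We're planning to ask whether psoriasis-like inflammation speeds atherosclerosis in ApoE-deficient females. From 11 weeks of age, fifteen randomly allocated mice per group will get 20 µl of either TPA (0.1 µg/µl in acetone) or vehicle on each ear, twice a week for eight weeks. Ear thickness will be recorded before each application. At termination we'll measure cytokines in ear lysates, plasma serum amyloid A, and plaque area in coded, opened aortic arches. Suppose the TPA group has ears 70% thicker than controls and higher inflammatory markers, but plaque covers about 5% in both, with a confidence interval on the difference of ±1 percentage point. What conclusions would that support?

That result would show that eight weeks of TPA caused substantial skin inflammation without appreciably increasing arch plaque area in these mice. If serum amyloid A is among the raised markers, the response was systemic as well, which makes the negative result more informative.

The interval is what gives it weight. Against 5% coverage, one percentage point is a relative change of about 20%, so you would have evidence against an acceleration larger than that, while a smaller one remains possible. Random allocation and coded scoring protect the comparison from bias.

Could acetone itself account for the swelling, or inflame the controls enough to hide a plaque effect? Twenty microlitres evaporates quickly, and twice-weekly application should cause mild drying at most. Both groups also receive it, so the 70% extra thickness and higher markers are measured on top of anything the solvent does. The contrast in inflammation that you needed is there.

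You could report that TPA-induced, psoriasis-like ear inflammation did not measurably accelerate arch plaque accumulation in ApoE-deficient females between 11 and 19 weeks of age.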